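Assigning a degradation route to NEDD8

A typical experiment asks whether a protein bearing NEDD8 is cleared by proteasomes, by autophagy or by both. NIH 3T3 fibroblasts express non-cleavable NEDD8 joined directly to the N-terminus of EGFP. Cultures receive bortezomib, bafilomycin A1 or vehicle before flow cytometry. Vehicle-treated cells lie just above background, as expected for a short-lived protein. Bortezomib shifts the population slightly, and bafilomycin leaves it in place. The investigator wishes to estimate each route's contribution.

Neither contribution can be estimated from these readings. With NEDD8 directly against its N-terminus, GFP is nearly dark in mammalian cells. Protein can build up with little change in fluorescence, concealing an entire pathway, and the faint signal may come largely from traces of cleaved GFP. Faulty folding or chromophore maturation is suspected but unproven. Brightness in bacteria, or in an equivalent ubiquitin fusion, offers no assurance.

The essential correction is to insert a spacer between the domains. Eight residues can recover fluorescence while leaving degradation fast, and a lysine in the spacer is no reason to omit it. Support is limited to one spacer with EGFP in one mouse line, so compare two candidates where possible and validate them as follows.

First, confirm that precursor glycines 76 through 78 are changed to alanine, which prevents most cleavage. Blot for GFP with and without inhibitors. The fusion runs near 36 kDa and free GFP near 28 kDa, although an intact band does not establish fluorescence.

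Second, force accumulation in the fibroblasts with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Dark proteins and scarce proteins otherwise look alike, and blocking either degradation route alone gives a smaller rise.

Third, analyze matched samples by cytometry and by blotting within the linear range, and calculate:

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity).

Include a destabilized GFP known to fluoresce on the same blot. A reporter that is severalfold dimmer needs another spacer or must be read by blotting, which also works for the original fusion.

Finally, use a cycloheximide chase and blot to confirm that the new protein remains short-lived, taking roughly half an hour as a guide. Repeat the pathway experiment and verify every negative flow result by blot, especially for bafilomycin, because the spaced reporter's fluorescence response is established only for E1 inhibition.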